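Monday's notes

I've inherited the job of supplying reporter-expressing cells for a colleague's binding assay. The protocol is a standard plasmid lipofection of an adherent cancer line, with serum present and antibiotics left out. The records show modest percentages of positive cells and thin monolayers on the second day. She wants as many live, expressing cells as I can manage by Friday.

Before chasing that percentage, I should ask where the rest of the monolayer went. Lipofection can set off apoptosis, and nothing in this gentle medium directly stops caspases. Inhibiting them could give me more survivors and a larger positive fraction, although the reason expression improves is unsettled.

So I'll dilute 50 mM Q-VD-OPh in DMSO 1:500 into complete medium, making 100 µM, twenty minutes ahead of the complexes. The essential thing is that it stays there until readout or 48 hours, whichever comes first. Any fresh medium gets it too.

I can't assume our line responds, since the supporting evidence is narrow. I'll set up triplicates at 10, 30 and 100 µM beside matched DMSO and untransfected controls. Looking only at the plastic would flatter the controls, so I'll collect floating cells too, stain for viability, and multiply total count by live fraction by positive fraction among live cells. The lowest fully effective dose wins.

I must also ask whether her assay depends on caspases. If it does, this option is out.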